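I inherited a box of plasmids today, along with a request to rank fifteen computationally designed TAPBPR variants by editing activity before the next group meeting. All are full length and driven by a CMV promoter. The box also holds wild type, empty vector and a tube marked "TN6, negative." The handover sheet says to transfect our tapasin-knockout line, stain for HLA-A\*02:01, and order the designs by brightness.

A quick ranking would give editing credit to designs that may not bind folded MHC-I at all. These plasmids retain the native anchor and tail, so their products will sit mostly in the ER and Golgi. There they can raise surface HLA-A2, probably by helping nascent molecules along. I should expect the "negative" tube to give bright cells too, and that would be no reason to assume someone mislabeled it.

So my first job is cloning. I need the luminal domains of all fifteen designs, plus wild type and TN6, on the HLA-G transmembrane domain. Once the protein can get to the surface, wild type should still rescue while TN6 should stop.

Then I'll do a pilot with five conditions: vector, the two native controls and the two chimeric controls. I'll turn fluorescence into (mutant − vector)/(wild type − vector), always pairing like anchors. I'm looking for native TN6 to be high, though not necessarily exactly one, and chimeric TN6 to be around zero. If the chimeric mutant stays bright, I won't call anything editing. I can't skip this, because the expectation comes from overexpression in just one line.

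If the pilot passes, I'll run the designs both ways and rank them on the chimeras. Those that gain more in the chimera than in the native format interest me most. I'll also stain intact and permeabilized cells for TAPBPR to get surface and total levels. A design that piles up inside could look useless and still be a good catalyst.

The leaders then need purifying as ectodomains. I'll load HLA-A2 with a moderately stable placeholder, check that it barely exchanges by itself, and follow incoming fluorescent peptide by polarization. Each TAPBPR concentration gets a single-exponential fit, and the slope of apparent rate against concentration decides the final order. Until then, my slide will say "provisional."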